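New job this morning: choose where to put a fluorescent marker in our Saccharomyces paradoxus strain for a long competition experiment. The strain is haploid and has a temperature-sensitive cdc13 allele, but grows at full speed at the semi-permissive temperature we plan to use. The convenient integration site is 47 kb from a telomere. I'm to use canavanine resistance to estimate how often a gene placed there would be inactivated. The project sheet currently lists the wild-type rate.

I can't borrow that rate on the strength of good growth. A small share of cells could resect more than 70 kb, survive, and contribute most of the mutations, because single-stranded DNA is so mutable. My working guess is fourfold above wild type at our site, twofold around 70 kb, and baseline by about 90 kb. The evidence covers only one allele on one arm, so I need to calibrate it for this strain and species.

1. I'll look for Ddc1 foci at the working temperature, since uncapping can be present despite normal growth.

2. The most important job is mapping the reach. I'll delete native CAN1 and insert it at about 30, 47, 70 and 120 kb in separate strains, each with a CDC13 counterpart. A bulk assay for single-stranded DNA could miss the rare long tracts.

3. I'll keep stocks at 23°C, grow test cultures at the working temperature, and select at 23°C.

4. Each strain gets at least twelve cultures, and more where I expect twofold or less. From mutant frequency f and final cell number N, I'll solve μ = f/ln(Nμ), then compare median rates with 95% confidence intervals.

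5. Wherever the reporter lies beyond the last essential gene, I'll link ADE2 to it. On low adenine, white resistant colonies indicate mutation and red ones indicate arm loss.

6. To confirm single-strand exposure, I'll test whether deleting REV3 removes the excess. Ultraviolet light at about 45 J/m² should also give double mutants in linked reporters specifically in the cdc13 strain, with changes at pyrimidines of the unresected strand.

I'll scan the region for inverted repeats too, since copies of about 300 bp can fold back and cause rearrangements even when tens of kilobases apart.

This will tell me how far resection reaches in survivors, though not the typical tract length. Meanwhile, I'll recommend a site well beyond 90 kb.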